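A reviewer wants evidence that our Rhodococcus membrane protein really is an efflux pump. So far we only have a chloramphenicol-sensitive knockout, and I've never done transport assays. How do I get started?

I'd start with an ethidium bromide accumulation assay, which only needs a fluorescence plate reader. Compare wild type, knockout and a complemented knockout, with matching empty vector controls.

1. Measure chloramphenicol and ethidium MICs. Complementation should restore resistance.
2. Grow to mid log, wash and resuspend in PBS at OD600 0.4. Add 0.05% Tween 80 if cells clump.
3. Add 0.4% glucose and try ethidium at 0.25 to 2 µg/mL, choosing a concentration that keeps wild type fluorescence low.
4. Read in black plates every minute for an hour at 30°C, with 530 nm excitation and 590 nm emission. Include dye blanks and three independent cultures. The knockout should accumulate more.
5. Test export by loading cells with ethidium and about 50 µM CCCP without glucose, washing, then reading with and without glucose. The knockout should lose fluorescence more slowly once fed.

Also run accumulation with CCCP and a solvent control. If the strains converge when de-energised, that argues against a leaky envelope, probably your reviewer's main concern.

Your pump may not carry ethidium, so a negative result doesn't exclude efflux. The fallback, and stronger evidence for your claim, is measuring cellular chloramphenicol by LC-MS or radiolabel in the same strains, with and without CCCP. A CCCP dose that works for ethidium may leave a drug's level unchanged even with a proton-driven pump. If that happens, compare complementation with active and transport-inactive protein at similar expression. If only the active one lowers cellular chloramphenicol, that supports efflux.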